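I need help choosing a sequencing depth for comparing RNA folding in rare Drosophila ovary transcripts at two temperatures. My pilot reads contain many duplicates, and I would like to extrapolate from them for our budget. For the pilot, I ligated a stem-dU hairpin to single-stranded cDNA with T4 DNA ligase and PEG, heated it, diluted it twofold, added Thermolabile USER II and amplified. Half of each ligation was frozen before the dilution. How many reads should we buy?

Your USER II went into the heated ligation itself, where only about one ligated hairpin in ten gets cut. The pilot probably undersamples your cDNA, and deeper sequencing would mostly buy duplicates.

Before budgeting, purify the frozen halves on silica columns that retain short single-stranded DNA. Combine each 16 µL water eluate with 2 µL of 10× CutSmart and 2 µL of enzyme (1 U/µL), allow 15 minutes at 37°C, and repurify. Expect severalfold more template despite handling losses. Retitrate PCR, sequence shallowly, and choose depth from the new curve of unique molecules against reads.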